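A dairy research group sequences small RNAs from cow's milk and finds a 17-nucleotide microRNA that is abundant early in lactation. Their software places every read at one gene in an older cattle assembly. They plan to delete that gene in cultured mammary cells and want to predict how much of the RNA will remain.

Reads can align only to sequence the reference contains, and older assemblies omit most ribosomal DNA. Two strands offer 2G positions in G bases, each matching L nucleotides with probability 1/4^L. Chance matches therefore number 2G/4^L, about 0.4 here, so the assigned gene could be coincidental.

If it supplies mature output A and other loci supply B, deletion leaves B/(A+B). Search a complete assembly with the mature sequence for candidates. Even transcribed ribosomal matches, which human miR-1275 and miR-4466 have, allow B to be zero. Evidence is mixed, so measure mature RNA before and after deletion.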